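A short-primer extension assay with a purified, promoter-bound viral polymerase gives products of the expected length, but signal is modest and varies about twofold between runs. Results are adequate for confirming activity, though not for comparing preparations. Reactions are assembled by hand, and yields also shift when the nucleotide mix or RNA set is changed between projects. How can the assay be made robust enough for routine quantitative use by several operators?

Standardise how the polymerase and RNA complex is assembled, and run a reference preparation every time. Variable loading and small-volume pipetting are the likeliest sources of a twofold spread, followed by reagent ageing and gel quantification.

Fix the order of addition, preincubate for 20 minutes, and match the final salt and glycerol across preparations. Use master mixes, transfers of at least 2 µL and single-use aliquots of enzyme, RNA and NTPs. Start with NTPs in a heated block and quench with formamide and EDTA at matched intervals.

Keep one RNA set and nucleotide mix for all comparisons, because sequence really does change yield. NTPs bind magnesium roughly one to one, so hold it a constant 2 to 4 mM above total nucleotide. Titrate primer and salt once to raise the signal, choosing conditions where small errors matter little. If adding a particular NTP still lowers yield, try one less base of primer overlap. A primer pairing past the template base in the incoming nucleotide site may be outcompeted by the NTP matching that base.

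Measure product as a fraction of total lane signal if the primer is labelled, or against a loading standard otherwise. Use three time points and two enzyme concentrations in the linear range, and report activity relative to the reference. If product plateaus early, compare burst amplitudes instead.

To locate remaining scatter, compare repeat loadings of one reaction, separate starts from one complex, and independent assemblies. Then have each operator run triplicates on three days, aiming for a coefficient of variation below 15%, and chart the reference to catch drift.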